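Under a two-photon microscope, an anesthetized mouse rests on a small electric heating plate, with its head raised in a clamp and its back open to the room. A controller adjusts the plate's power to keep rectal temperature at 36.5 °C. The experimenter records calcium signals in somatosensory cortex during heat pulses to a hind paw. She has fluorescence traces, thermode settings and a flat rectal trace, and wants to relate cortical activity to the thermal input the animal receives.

The usual approach treats the paw pulse as the only heat stimulus because core temperature is normal. Its flaw is that the controller achieves that reading by heating the belly as much as necessary.

Let L be heat lost from exposed surfaces and breathing, and M be metabolic heat production. At steady state, the plate supplies L − M. Flow through a contact of area A and conductance per unit area h is approximately hA(T_contact − T_core). Equating these gives:

T_contact − T_core ≈ (L − M) / (hA).

Anesthesia lowers M, cool air raises L, and lifting the chest reduces A. All three make the contact hotter. On conventional scanner cradles it can reach 44–47 °C with the back near 35 °C. The same balance governs this plate, although its excess must be measured. Heat nociceptors start firing around 40–42 °C, and sustained input may suppress paw responses through diffuse noxious inhibitory control.

The procedure follows from the equation.

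1. Calibrate thin fiber-optic probes on the rig.
2. Since h and A are poorly known, measure directly. With the mouse under the objective and rectal temperature steady, read the interface over the heating element, at mid-trunk and at the front. Add back, scalp and air readings. Keep them separate, since a mean conceals the peak.
3. If contact exceeds about 39 °C, shrink L. Ideally, support the mouse on a grid in 36 °C air, within an enclosure whose floor and shell are heated independently. As L approaches M, the excess vanishes.
4. Confirm that rectal, back and belly readings stay within about 0.5 °C of target.
5. Compare these with the pulse measured at the paw, which may fall short of its setting.

For existing recordings, recreate the original arrangement and measure it, or report skin temperature as an unmeasured possible confound. Whether even warming enlarges responses is unproven, so check by recording under both arrangements.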